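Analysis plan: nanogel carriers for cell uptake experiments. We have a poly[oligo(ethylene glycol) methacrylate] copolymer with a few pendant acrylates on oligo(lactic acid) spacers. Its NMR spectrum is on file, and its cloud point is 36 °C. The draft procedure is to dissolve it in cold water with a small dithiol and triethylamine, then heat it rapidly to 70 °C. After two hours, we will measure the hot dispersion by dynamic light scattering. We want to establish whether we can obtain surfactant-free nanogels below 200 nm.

The dithiol and amine are small, water-soluble molecules that need not follow the polymer as it collapses. Heating in water can therefore give particles that meet our size target but are not effectively crosslinked. We will instead precipitate all three components together from tetrahydrofuran (THF), which probably traps the reagents near the acrylates.

We will dissolve the polymer in THF at 0.5 mg/mL, adding 0.5 mol of 2,2′-(ethylenedioxy)diethanethiol per mole of acrylate and catalytic triethylamine. This mixture will promptly be dripped into three volumes of vigorously stirred deionized water at 70 °C and held there for two hours, vented in a fume hood.

The primary endpoint will be survival on cooling. We will record diameter and scattering intensity while hot, at 20 °C and after reheating. A batch passes if it swells and shrinks again, and fails if scattering drops to near background. Failure will prompt a fresh acrylate measurement and adjusted dithiol and amine loadings. These conditions come from a single copolymer, so every batch will undergo the full temperature cycle.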